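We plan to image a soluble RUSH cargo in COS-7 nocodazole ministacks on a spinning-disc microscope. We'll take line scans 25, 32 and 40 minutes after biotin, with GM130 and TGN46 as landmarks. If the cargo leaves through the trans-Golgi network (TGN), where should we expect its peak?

**Best answer:** Your peak will merge pools too close to resolve, and whatever hasn't changed weakens the signal from whatever has. Biochemists similarly miss a kinase's effect on a few protein complexes when they pull down all the unaffected ones too.

Here, recent arrivals at the cis face would blur together with cargo in the TGN. I'd suspect a peak lingering around the trans-Golgi, looking like bypass even if your proposed route is right.

In HeLa cells, such a plateau can mask real TGN accumulation. Other labs report mixed results, so find out for COS-7. Add points at 60 minutes and beyond, when the peak should approach TGN46 as the ER drains. Use immuno-EM at 32 minutes to look for distinct cis and TGN pools, and test whether a reporter bearing a site for the TGN protease furin is secreted fully cleaved.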